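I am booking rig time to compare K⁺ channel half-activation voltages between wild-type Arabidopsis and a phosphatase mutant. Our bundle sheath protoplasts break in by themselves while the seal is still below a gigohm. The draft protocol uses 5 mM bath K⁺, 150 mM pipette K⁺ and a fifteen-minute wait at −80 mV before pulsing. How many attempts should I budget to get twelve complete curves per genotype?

Change the hold before estimating your yield. In protoplasts that open ahead of a gigaseal, waiting at −80 mV often lets inward current escalate until the recording is lost.

Use a 0 mV command from before contact, accepting that K⁺ channels will be open. Allow about ten minutes for the current to drop and settle, verify resistance and access with small steps, and separate sweeps by 20–30 seconds at 0 mV.

This single-laboratory practice has no established survival rate. Pilot both genotypes, then divide twelve by each one's fraction of successful attempts.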